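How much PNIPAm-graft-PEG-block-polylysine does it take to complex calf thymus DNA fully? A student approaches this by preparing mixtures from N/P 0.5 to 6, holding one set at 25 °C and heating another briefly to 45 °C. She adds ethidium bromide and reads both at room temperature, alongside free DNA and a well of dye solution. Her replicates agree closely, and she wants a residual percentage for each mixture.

Each reading is a sum of two contributions, so isolating one requires knowing the other.

For free DNA, reading D comprises the dye-only background B and the DNA signal, which is therefore D − B.

For a mixture, reading S comprises the DNA signal and a different background, P, that of dye in the presence of polymer. These copolymers can put P about 25% below B, though that figure is uncertain and needs checking in her buffer. She must repeat the plate with DNA-free polymer-plus-dye wells for every concentration and both heat treatments.

Dividing one DNA signal by the other yields

relative dye accessibility = 100 × (S − P)/(D − B).

Now split the numerator into (S − B) + (B − P). Ordinary blanking keeps only the first term. When a mixture matches dye alone, that term vanishes, yet B − P of DNA signal remains. Every replicate loses the same amount, so agreement cannot expose the omission.

Because binding may alter quenching, the expression is approximate. She should look for a corrected plateau and verify complexation on a gel.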